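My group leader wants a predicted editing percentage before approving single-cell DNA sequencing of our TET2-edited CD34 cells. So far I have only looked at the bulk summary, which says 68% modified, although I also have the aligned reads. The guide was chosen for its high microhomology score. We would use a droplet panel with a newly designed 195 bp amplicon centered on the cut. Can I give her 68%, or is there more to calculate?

First split the edited bulk reads by deletion length, and base your prediction on what remains after removing deletions over about 40 bp. If those make up a share L of edits, quote 0.68 × (1 − L). A share of one quarter gives 51%, and one half gives 34%. If they are rare, keep 68%.

This matters because cuts near microhomologies can produce many long deletions, which droplet assays may recover poorly from short amplicons. Surviving primer sites are no guarantee, and you should not count on shorter products being favored.

Next, subtract each common deletion from 195 bp and flag products below about 170 bp. Every deletion over 40 bp will qualify in your design.

Then request a pilot with both assays on the same cells. Compare allele frequencies by indel size, and inspect junction reads, depth and uncalled cells wherever deletions are missing. A longer amplicon whose reads still reach the cut is worth trying, though unproven.

Tell her that this forecasts what gets reported, and that the evidence behind it is narrow.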